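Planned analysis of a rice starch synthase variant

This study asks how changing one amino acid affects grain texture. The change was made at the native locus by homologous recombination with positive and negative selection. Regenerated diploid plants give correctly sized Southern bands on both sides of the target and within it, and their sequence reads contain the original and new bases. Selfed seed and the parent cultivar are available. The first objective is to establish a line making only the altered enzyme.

Line acceptance will depend on loss of the original sequence. The existing results cannot establish that loss, since a long tandem repeat containing both versions would yield the same bands and bases in a heterozygous plant.

We will genotype selfed seedlings by blotting and sequencing. With clean replacement and ordinary transmission, roughly a quarter should show only the targeted band and new base. Such plants exclude a retained original copy and will be multiplied.

If that class is missing, we will measure dosage before considering lethality, because duplication homozygotes resemble heterozygotes. Using quantitative PCR for a site common to both versions, we will take twice each seedling's target/reference ratio divided by the cultivar's ratio. Replacement gives two copies throughout the family. A segregating duplication gives two, three and four.

Any four-copy plant will undergo genome sequencing, where doubled depth and about half mutant reads would support duplication. Depth boundaries and junction reads will define its span and orientation. Such a line will be withheld from texture testing, since it may still make the original enzyme.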